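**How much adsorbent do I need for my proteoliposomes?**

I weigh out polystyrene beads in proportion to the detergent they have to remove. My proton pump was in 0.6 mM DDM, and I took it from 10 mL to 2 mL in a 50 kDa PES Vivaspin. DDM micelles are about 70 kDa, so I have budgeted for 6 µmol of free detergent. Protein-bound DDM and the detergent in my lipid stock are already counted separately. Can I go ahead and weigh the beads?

Budget for about 1.2 µmol instead. Dilute DDM crosses that polyethersulfone membrane almost unhindered, despite its micelle mass. Retention varies with the device and starting concentration.

Calculate the free amount as retentate volume × starting concentration × [1 + cf × (fold concentration − 1)]. Your empirical retention factor, cf, is approximately zero, whereas 50 kDa regenerated cellulose or 30 kDa PES would give around 0.6. Add your other detergent sources, then scale the beads.

These factors are only starting estimates, so assay the feed, retentate and filtrate from an identical buffer-only spin.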